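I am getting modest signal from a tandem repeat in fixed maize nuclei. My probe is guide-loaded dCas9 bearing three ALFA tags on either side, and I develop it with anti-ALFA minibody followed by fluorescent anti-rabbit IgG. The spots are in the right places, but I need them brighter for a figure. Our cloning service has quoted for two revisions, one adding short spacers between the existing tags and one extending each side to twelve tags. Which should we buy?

Ask for a third option with six tags on each side. Under minibody and secondary staining, signal tracks the total tag count almost proportionally from three to twelve, so this should roughly double your brightness. Short spacers bring no measurable improvement. Twelve on each side overshoots, giving fainter labelling and more background. Support for this comes only from an abundant plant repeat, so verify it in maize. Stain with the old and new proteins at equal concentrations, keep exposures identical, and compare background-subtracted spot intensities alongside no-guide controls.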